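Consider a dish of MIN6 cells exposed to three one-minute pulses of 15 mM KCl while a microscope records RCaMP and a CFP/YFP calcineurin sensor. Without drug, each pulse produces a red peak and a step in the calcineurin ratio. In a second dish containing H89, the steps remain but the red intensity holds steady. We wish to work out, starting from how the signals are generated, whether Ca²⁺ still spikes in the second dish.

An indicator's signal follows its occupancy, approximately θ(C) = Cⁿ/(Kdⁿ + Cⁿ). A spike is therefore visible only if θ(peak) − θ(rest) produces a change above noise.

For illustration, let n = 2 and let Ca²⁺ double from 50 to 100 nM. With an early RCaMP's Kd near 1,000 nM, occupancy goes from about 0.25% to 1%. With YC-Nano50's Kd near 50 nM, it goes from 50% to 80%. A steady red trace is thus compatible with real spikes, and detection requires the higher affinity.

Because YC-Nano50 shares the calcineurin sensor's colors, it must replace that sensor in sister cells, with RCaMP retained for comparison. Pulse these cells identically without H89 and with it continuously present. Verify that both indicators track the drug-free pulses. Then score reversible, pulse-locked increases in the background-subtracted, baseline-normalized yellow/cyan ratio that exceed buffer-only changes.

A response in YC-Nano50 alone means that spikes persist in these parallel cells. Since θ saturates, it does not establish their size, nor does it exclude H89 interfering directly with RCaMP.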